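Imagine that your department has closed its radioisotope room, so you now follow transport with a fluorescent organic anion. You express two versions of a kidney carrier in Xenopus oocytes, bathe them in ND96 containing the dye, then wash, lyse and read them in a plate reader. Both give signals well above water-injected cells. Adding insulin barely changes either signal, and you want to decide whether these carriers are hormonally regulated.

You might reach for more replicates, but look at the saline first. Whatever instrument reads the result, insulin has to work through the egg's resident receptor. The two millimolar potassium in ND96 can shrink a large response to almost nothing, and raising potassium won't rescue it.

Take it out, and add two millimolar sodium chloride to preserve tonicity. After normal expression, use that solution for thirty minutes with insulin, between 50 nanomolar and one micromolar, and throughout a linear period of dye uptake. Keep an ND96 comparison, with hormone-free and water-injected cells for both baths.

Now subtract background and calculate the ratio and the difference. Why both? Going from one to three is a tripling, while going from four to six is only a fifty percent rise, yet each adds two. Potassium removal can separate baselines in just this way.

The evidence comes mainly from urate, so test your dye alongside a known responder and check phospho-Akt. Carriers that require external potassium are unsuitable, and success here tells you only that a carrier can respond.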